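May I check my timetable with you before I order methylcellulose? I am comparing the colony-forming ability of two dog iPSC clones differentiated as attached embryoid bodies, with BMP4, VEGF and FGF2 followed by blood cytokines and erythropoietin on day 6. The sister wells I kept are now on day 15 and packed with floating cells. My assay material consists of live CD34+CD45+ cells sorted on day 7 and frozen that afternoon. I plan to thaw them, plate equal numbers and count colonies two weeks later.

Your timetable is fine. Timing becomes a problem when progenitors are collected from these cultures after floating cells have piled up, since the double positives can be lost by day 9. Yours were sorted and frozen on day 7, so the present age of the sister wells has no bearing on them. The two weeks in methylcellulose simply allow each progenitor to grow into a colony.

1. Thaw both clones in the same way, wash out the cryoprotectant and count viable cells.
2. Plate equal viable numbers in replicate dishes, using one lot of methylcellulose with cytokines that support canine cells. Include two densities if you have enough material.
3. Incubate the dishes in a humidified chamber and score them after 14 days, with the clone labels hidden.
4. Report each colony type per 1,000 viable cells plated, together with viability after thawing.

Look carefully for small erythroid colonies, which are likely to predominate, alongside some macrophage and mixed colonies. Repeat with independent differentiations before concluding that the clones differ.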